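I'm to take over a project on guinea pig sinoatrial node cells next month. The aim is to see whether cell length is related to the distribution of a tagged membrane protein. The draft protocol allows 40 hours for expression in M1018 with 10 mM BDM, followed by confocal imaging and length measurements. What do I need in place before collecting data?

I need to know that length at 40 hours still reflects the cell I isolated. Pacemaker cells from adult mice can shrink lengthwise and turn round in this medium, whereas 20 µM (S)-nitro-blebbistatin keeps their form. Labs disagree about BDM even in mice, and I can't assume either outcome for guinea pigs, so I'll test it.

Browsing at high power won't do, because I would be drawn to whichever cells still looked good. I'll take three isolations and give a third of each BDM, a third the nitro compound and a third no drug. At plating and at 40 hours, I'll photograph broad fields at random positions. I want midline lengths, cells per field in case some detach, and the spindle percentage, which is 100 × elongated cells / all cells, however round.

Should BDM preserve them well and be no worse, I'll keep it and verify beating after washout. Should everything decline, I'll revisit the isolation, medium and doses. Otherwise, (S)-nitro-blebbistatin is my first candidate, and I'll write it into the protocol if it scores best.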